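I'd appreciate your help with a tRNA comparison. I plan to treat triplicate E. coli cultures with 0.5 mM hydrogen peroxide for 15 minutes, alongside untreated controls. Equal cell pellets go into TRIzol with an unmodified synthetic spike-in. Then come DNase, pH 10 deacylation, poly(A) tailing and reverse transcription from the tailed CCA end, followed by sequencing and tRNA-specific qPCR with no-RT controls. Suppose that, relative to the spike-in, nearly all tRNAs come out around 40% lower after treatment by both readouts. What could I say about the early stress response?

Equal cell input and an external spike-in let you detect a global shift that normalizing to total tRNA reads would hide. Deacylation also prevents differences in charging from affecting tailing.

Both readouts share reverse transcription, so could peroxide simply make tRNAs harder to copy? An unmodified spike-in added afterwards wouldn't reveal that. However, losing 40% of the signal would require roughly one new blocking lesion per 150 nucleotides, far beyond what I'd expect from 15 minutes at 0.5 mM in cells that rapidly scavenge peroxide. Sulfur-containing modifications are more vulnerable, but they vary among tRNAs, and losing the sulfur often leaves a readable base. Their oxidation would give a patchy effect and is an unlikely explanation for a similar fall in nearly every species.

Since tRNAs are normally stable and little growth occurs during this treatment, reduced synthesis alone would hardly explain the drop. You could say that the early peroxide response involves a broad, roughly 40% decrease in intact tRNA per cell, consistent with rapid degradation that could help slow translation.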